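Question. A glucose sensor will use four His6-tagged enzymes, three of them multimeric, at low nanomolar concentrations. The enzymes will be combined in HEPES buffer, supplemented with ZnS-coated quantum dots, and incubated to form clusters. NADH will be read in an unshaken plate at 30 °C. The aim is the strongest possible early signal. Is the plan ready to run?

Model answer. Several components meet a support simultaneously and bind it quickly and tightly. Such assemblies have little chance to rearrange, so the way they are mixed probably decides what sits beside what. Here the enzymes would cross-link the dots without regard to reaction sequence. Intermediates might pass between them less efficiently, making the sensor seem less sensitive than it could be.

The assembly step therefore needs testing first, because adding enzymes in pathway order can give more flux than premixing, while reverse order can give less. Start with buffer and dots, then add each enzyme in reaction order, mixing gently and waiting 10 minutes. Also try adding a quarter of the dots 10 minutes before each enzyme, which can help further. Results vary between laboratories, so compare both with premixed and particle-free controls in triplicate, matching enzyme concentrations and final incubation, and keep the fastest.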